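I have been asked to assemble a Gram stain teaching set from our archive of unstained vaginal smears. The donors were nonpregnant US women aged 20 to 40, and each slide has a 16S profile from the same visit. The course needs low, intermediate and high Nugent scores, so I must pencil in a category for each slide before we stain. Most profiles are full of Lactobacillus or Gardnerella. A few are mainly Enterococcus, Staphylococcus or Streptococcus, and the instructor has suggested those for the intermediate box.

I can see her reasoning. Missing lactobacilli earn four points and cocci add nothing, which suggests 4–6. Yet communities dominated by Enterococcus or Staphylococcus most often score 0–3. My labels should follow how each kind of community actually reads on a slide.

First I will match our taxon names to VALENCIA's reference centroids, the mean profiles of its community subtypes. Clustering our archive would give groups that shift whenever we add donors.

Next, with p as a sample's proportions and q as a centroid's, I will compute the Yue–Clayton similarity, θ = Σpq / (Σp² + Σq² − Σpq). The highest value decides the subtype, though I will inspect weak matches and near ties. Until I have the centroids, the dominant taxon gives a provisional grouping.

I must keep the IV-C subtypes apart, because together they give mixed scores. C0 is a mixture with some Prevotella, C1 is Streptococcus, C2 is Enterococcus, C3 is Bifidobacterium and C4 is Staphylococcus.

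Then comes the decision that changes the boxes. C2 and C4 get "probably low," as do the Lactobacillus slides. Those rich in Gardnerella or BVAB1 get "probably high," and the remaining IV-C slides stay undecided.

Why low? The cause is untested, but reads are proportions and microscopy counts cells. Just one to four Lactobacillus-like rods per field score 2 when other scored forms are absent. I cannot settle it with pH, which is only supporting evidence.

These subtypes are rare and some slides will score higher, so a colleague will read ours blind. I will tabulate scores by subtype, counting donors as well as slides, and revisit surprises with rods and cocci recorded separately before suspecting an error. Finally, I will confirm that the course defines intermediate as 4–6, since some use 4–7, and warn students that a low score does not prove Lactobacillus dominance or health.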